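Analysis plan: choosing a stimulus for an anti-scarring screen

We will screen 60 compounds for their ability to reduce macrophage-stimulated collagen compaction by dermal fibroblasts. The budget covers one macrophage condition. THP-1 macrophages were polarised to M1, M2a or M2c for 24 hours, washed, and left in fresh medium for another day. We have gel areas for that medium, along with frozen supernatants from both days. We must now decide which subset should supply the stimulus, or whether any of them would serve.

The existing gel areas will not decide the stimulus. M1 cells release TNF-α, IL-1β and IL-18 mainly before the wash, so second-day media can make subsets look interchangeable. First-day media are confounded by LPS/IFN-γ, which alters compaction directly.

**Measurement.** We will assay both collections from at least three batches for those three cytokines, IL-8, MCP-1, TGF-β, IL-12 and the polarising cytokines. Unless the distinguishing factors persist, we will reconstruct each subset's mean first-day profile from recombinant proteins, excluding polarising agents.

**Comparisons.** Gels will receive plain medium, first-day medium, agents preincubated without cells for 24 hours, cocktail, or cocktail plus agents. Serum will be matched, with cocktails tested at 2.5% (primary) and 10%. The outcome is 100 × (1 − area/initial area) at 24, 48 and 72 hours.

**Decision rule.** A cocktail qualifies only if adding its agents approximately reproduces first-day medium. Otherwise, we will revisit its composition and doses. The qualifying cocktail that most increases compaction will become the stimulus, and hits will be interpreted only against the factors it contains.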